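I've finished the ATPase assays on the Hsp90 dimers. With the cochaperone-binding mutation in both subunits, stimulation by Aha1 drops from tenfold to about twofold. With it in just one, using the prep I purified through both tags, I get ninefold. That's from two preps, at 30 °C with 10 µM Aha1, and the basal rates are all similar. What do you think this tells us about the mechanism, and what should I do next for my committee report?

Your result suggests that one intact binding site per Hsp90 dimer is enough for nearly full stimulation, consistent with a single Aha1 activating the dimer asymmetrically. Independent subunits would give about sixfold. Two preps cannot distinguish ninefold from tenfold, though, and the result does not tell you which subunit hydrolyses faster.

The two tags establish pairing only at capture. Hsp90 dimers do exchange subunits, so your prep may now contain wild-type homodimers, which can partly mask a defect. That alone would not explain away the result: a fully randomized 1:2:1 mixture gives about eightfold if one site suffices, sixfold if the subunits are independent and fourfold if both sites are needed. It does narrow the gap that you need to resolve.

I would do the following, in order:

1. Measure exchange, so that you know which species your rates describe. Hold the heterodimer at 30 °C in assay buffer with Aha1 for the length of an assay, capture through one tag and blot bound and unbound fractions for the other. Also assay a 1:1 mix of homodimers, fresh and preincubated. A rise from sixfold towards eightfold would independently support your model. If exchange is fast, use a C-terminal heterodimeric coiled coil to fix the pairing, and check that it holds for each mutant.

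2. Titrate Aha1 from about 0.5 to 40 µM against all three dimers, fitting maximal stimulation and apparent affinity. A single concentration can hide weaker binding, and the curve will show whether the double mutant recovers at high Aha1. Keep salt low and constant, because binding is salt sensitive.

3. Make a third prep, with wild type purified through the same tags. Include Aha1 alone and subtract the radicicol-resistant rate, since contaminating ATPase distorts fold stimulation.

4. Pair the binding mutation with a hydrolysis mutation (E33A in yeast, E47A in human Hsp90α) on the same or opposite subunit, to ask which ATPase site Aha1 stimulates. This can be your proposed next aim.

For the report, plot absolute rates for each prep with the independent-subunit prediction marked. You can already write, "One intact Aha1-binding site per dimer appears sufficient for near-wild-type stimulation at 10 µM Aha1, pending confirmation that the heterodimer stays paired during the assay."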